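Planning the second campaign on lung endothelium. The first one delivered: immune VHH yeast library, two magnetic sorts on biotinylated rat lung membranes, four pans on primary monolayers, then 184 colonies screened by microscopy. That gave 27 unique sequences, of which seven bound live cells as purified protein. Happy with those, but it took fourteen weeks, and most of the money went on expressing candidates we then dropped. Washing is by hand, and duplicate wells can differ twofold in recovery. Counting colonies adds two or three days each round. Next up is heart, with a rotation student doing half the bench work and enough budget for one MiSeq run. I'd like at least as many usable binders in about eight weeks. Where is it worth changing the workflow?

Change how you choose candidates, since that's where the money went. Keep both magnetic sorts, but stop at three pans if microscopy shows clear enrichment.

Some of your 20 failures may bind matrix, which both tissue membranes and monolayers can carry. Test them as yeast on detergent-decellularized endothelial cultures. If many stick, subtract on heart endothelial matrix before every pan.

Save DNA from every round, and split the last pan across heart endothelium, its matrix and a negative cell type, in triplicate given your twofold scatter. Barcode everything for the one MiSeq run, booked now, and rank CDR3 families by consistent, selective enrichment.

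Meanwhile, screen and Sanger sequence 96 colonies. Test the best 20 to 30 families as crude periplasmic extracts on live cells, and purify only positives, since yeast avidity flatters weak binders.

Count recovered yeast by flow with counting beads, or plate without waiting for colonies. Have the student practice fixed washes with a lung binder. Allow four weeks for selection, two for sequencing and two for testing.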